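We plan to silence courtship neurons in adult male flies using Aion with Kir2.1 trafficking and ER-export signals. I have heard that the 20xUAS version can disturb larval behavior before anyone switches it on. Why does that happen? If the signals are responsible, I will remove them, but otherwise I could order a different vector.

Nobody yet knows the mechanism, or whether the signals contribute. Dark leak, protein overload and accidental opening by stray or assay light are all candidates. You can still choose by working out what the measurements contain.

Let C be the courtship score of genetic controls, D any loss present before deliberate activation, and S the further loss on activation. The unactivated score is U = C − D, and the activated score is A = C − D − S.

The usual comparison gives U − A = S. Since D cancels, clear inhibition cannot reveal a damaged baseline. To obtain D = C − U, you need driver-only and effector-only males beside unactivated experimental males, all fed retinal. Whether adults develop the deficit is an open question, so measure it.

If the groups differ, exclude stray light, close Aion with 595 nm light at 7 mW/cm², and measure again. Recovery calls for better light control. If the gap persists, try lower expression and recheck.

Keep the signals and order 5xUAS, which is sufficient for silencing in larvae. Use that line once your males show matching baselines, inhibition and recovery.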